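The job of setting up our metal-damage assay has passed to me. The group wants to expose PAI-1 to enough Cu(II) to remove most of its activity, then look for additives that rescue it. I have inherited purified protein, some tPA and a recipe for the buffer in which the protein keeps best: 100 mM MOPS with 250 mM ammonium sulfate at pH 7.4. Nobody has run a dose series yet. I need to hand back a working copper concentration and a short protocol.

My first instinct is to make one big bottle of that buffer and use it for everything. But I am trying to inactivate this protein, and the recipe is meant to keep it active. That protection extends to copper. With 250 mM ammonium sulfate, even 1000 µM copper is unlikely to remove half the activity in half an hour. With 100 mM, something near 150 µM should. Whether the salt steadies the whole protein or weakens binding at the inactivating site is unsettled, but either way I need two buffers.

So the inherited recipe is for waiting on ice. Immediately before exposure, I will combine two volumes of 10 µM protein with three volumes of 17 mM MOPS carrying the copper. That brings me to 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate. I cannot count on a smaller dilution, and salty additives will have to go into the total later.

The series will span 5–1000 µM final CuSO₄, plus a blank. Since copper is acidic, I will set the solutions to pH 7.4 at 37 °C in advance. Every tube gets 30 minutes at that temperature, then equimolar tPA, then a non-reducing gel. Timing has to be strict because the apparent potency depends on exposure time.

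For each lane, I will calculate (complex − background)/(blank complex − background). The blank must be warmed too, or I would blame copper for the quarter or so that goes latent anyway. On a log-dose plot, I will look for 0.2 remaining, which I expect somewhere above 150 µM.

My expectations rest on sparse measurements, and I have yet to establish that dilution brings the sensitivity back. I will therefore run the pilot in the inherited buffer as well. Before handing over a number, I will retest it after a full-length cold hold at the screen's protein concentration. The protocol's first troubleshooting line will say to check the final salt if the bands fail to fade.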